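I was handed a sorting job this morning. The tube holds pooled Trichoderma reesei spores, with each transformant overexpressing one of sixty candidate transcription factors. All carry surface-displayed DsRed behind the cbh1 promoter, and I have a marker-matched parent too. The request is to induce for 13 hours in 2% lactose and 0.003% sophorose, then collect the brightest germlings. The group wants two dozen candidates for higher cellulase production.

My first question is whether the engineered process will already be affecting the signal at 13 hours. It may not be when a library alters glycosylation, protein degradation or metabolism. Those probably become limiting only when secretion is heavy, so good clones can resemble the parent early on. With such a pool I would induce mycelium on cellulose for about 72 hours and sort protoplasts, which keep enough reporter signal.

These sixty genes are all transcription factors, though. The ones I want act on cellulase promoters, and my reporter reads one of those promoters as soon as induction takes hold. Germlings suit that kind of library. Protoplasting would cost me extra days and roughly two-thirds of the sorted cells for no clear benefit.

I'll follow the request as written. I will induce library and parent side by side tonight, compare germlings of similar size tomorrow, and deposit the brightest in separate wells. Brightness only nominates candidates, so I'll then measure endoglucanase per unit of mycelial protein in day-five flasks, alongside the parent and a few random picks.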